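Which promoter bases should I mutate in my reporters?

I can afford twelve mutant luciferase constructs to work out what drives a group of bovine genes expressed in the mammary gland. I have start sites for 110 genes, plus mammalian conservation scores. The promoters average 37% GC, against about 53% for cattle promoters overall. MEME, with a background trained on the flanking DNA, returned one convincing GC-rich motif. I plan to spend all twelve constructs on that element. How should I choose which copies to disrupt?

Rerun discovery with a background built from all cattle promoters, and pool those candidates with your current ones before ordering anything. Your flanking model expects AT-rich words to be common, so a real but modestly enriched AT-rich site can go unreported. Your constructs would then leave it untested. Keep the flanking run too, since generic backgrounds can lose other motifs.

To build the shortlist, remove recent gene duplicates and search 200 upstream bases, then 500, changing only the background between paired runs. Add candidates from a word enumerator such as Weeder. Mask the dominant motif and search again, masking an equal length in controls. Masking alone may not uncover what the local model hides.

Scan with the pooled motifs and known binding matrices. Loosen a score cutoff only if the peak near the start site grows with few extra distant hits. Then run three tests, correcting for the number of motifs.

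1. Count k proximal sites and m sites in an equally long window immediately upstream. Use a one-sided binomial test with k + m trials and probability 0.5.
2. Make 10,000 dinucleotide-preserving shuffles. Divide the real count by the shuffled mean for enrichment, and take p as the fraction of shuffles matching or exceeding it. This checks whether composition alone explains a candidate.
3. Use a one-sided rank-sum test to ask whether bases within sites are more conserved than the remaining promoter bases.

Divide your constructs among motifs passing all three, favoring conserved copies within the positional peak. Plot positions before discarding the rest, since a sharp peak or GC gradient can defeat the window test.

Support for this approach comes from one gene family, so check that your settings recover known mammary elements, such as STAT5 sites. Rare or degenerate sites may still be missed.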